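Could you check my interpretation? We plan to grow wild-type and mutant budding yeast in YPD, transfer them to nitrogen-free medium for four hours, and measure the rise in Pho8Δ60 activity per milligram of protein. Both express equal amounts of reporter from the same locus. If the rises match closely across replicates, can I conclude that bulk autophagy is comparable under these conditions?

Unequal reporter supply would be most people's concern, but your expression is matched.

You are, however, reading a rate from an amount, which can mislead when other processes alter that amount. A drug that prevents receptor shedding can seem to fail in tumours, probably because receptor synthesis and internalisation change too. For Pho8Δ60, the competing process is probably dilution by growth, and a negative in fed cultures needs retesting after hydroxyurea arrest.

That requires cells to keep multiplying while signal accumulates. Yours will have no nitrogen and will barely divide, so activated enzyme can build up. Yes, closely matching rises would support comparable starvation-induced autophagy. Run the ordinary four-hour assay and report the difference with its confidence interval.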